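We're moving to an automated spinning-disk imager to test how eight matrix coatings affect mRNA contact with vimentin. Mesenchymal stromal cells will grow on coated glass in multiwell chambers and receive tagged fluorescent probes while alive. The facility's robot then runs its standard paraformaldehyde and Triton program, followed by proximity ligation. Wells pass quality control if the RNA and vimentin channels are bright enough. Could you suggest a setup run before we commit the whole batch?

RNA and vimentin can both look bright in a well whose ligation signal has been reduced by fixation. Your quality check would pass such a well, and low counts could hide differences between coatings. Paraformaldehyde carries this risk even in BRB80. With probes bound in living cells, the protein should govern fixation, and for vimentin, methanol and acetone give more signal without a noticeable cost in probe fluorescence.

Use one coating for the setup run, and choose solvent-resistant chambers, since acetone attacks polystyrene. Following a 15-minute recovery in medium, send half the wells through the standard program. Treat the others with methanol for 10 minutes and acetone for 2 minutes at −20 °C, then wash three times with PBS.

In both halves, reserve wells for untagged probes and for a 4-hour pretreatment with 6 mM acrylamide, which should each leave very few puncta. Collect full-depth stacks of about 30 cells per condition and calculate puncta per probe volume. Repeat the run, since the benefit has not been widely tested. Program the robot with whichever treatment gives the strongest specific ligation signal while retaining RNA and filaments.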